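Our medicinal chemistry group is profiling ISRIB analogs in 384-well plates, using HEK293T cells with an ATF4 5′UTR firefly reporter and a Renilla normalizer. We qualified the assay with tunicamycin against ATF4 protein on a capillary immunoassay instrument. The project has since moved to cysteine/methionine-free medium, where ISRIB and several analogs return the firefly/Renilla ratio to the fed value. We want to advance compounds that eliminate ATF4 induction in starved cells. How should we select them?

Make the selection on ATF4 protein measured in the starvation medium. ISRIB itself can look like a complete inhibitor by reporter under these conditions while leaving part of the endogenous induction intact. Analogs that tie on your plate could therefore leave different amounts of ATF4. Your qualification applies to ER stress, and dividing by Renilla does not account for ATF4 transcription or degradation.

1. Retest the shortlist, ISRIB and vehicle in fed, starved and tunicamycin-treated cells. Prepare replicate plates for luminescence and capillary immunoassay, and stop them together. Keep the ATF4 peaks within the instrument's linear range.

2. Inspect the raw firefly and Renilla counts and the fold induction before converting to percent of control. Starvation generally opens a narrow reporter window, within which partial and complete inhibition can be hard to distinguish. It may also shift Renilla.

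3. Score every compound twice with (S − I)/(S − U), once from the reporter and once from loading-corrected ATF4 peak area. Here S is stressed vehicle, I is stressed with compound, and U is fed vehicle. Do not rank on a readout whose S − U is comparable to well-to-well variation.

4. Store the scores in separate fields, and award "complete inhibition" only from the protein score.

5. Use the tunicamycin arm to judge compound activity. An analog that blocks there but leaves ATF4 during starvation is still active. If it works as ISRIB does, eIF2α will remain phosphorylated.

6. Run concentration series on the protein assay to distinguish insufficient dosing from a plateau. If a remainder persists, examine ATF4 mRNA and protein decay, and test a luciferase without upstream open reading frames for a general shortage of synthesis.

The evidence for this mismatch is limited to ISRIB at one concentration in one cell line, and its cause and magnitude are undetermined. These paired measurements will tell you whether your analogs share it.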